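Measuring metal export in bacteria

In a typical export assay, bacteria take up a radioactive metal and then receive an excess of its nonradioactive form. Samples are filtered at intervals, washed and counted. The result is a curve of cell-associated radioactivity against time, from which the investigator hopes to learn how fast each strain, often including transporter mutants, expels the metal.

Adding more chase metal seems likely to hasten release, but it also doses the cells. When influx outruns export, inhibition or internal isotope dilution can slow label loss.

First determine every strain's half-inhibitory concentration for growth. Try several chases, beginning near one tenth of that value and well above the tracer concentration. Measure total cellular metal by ICP-MS before and after each, because radioactivity misses the unlabeled surplus. Reject doses at which metal content soars while label loss slows. The effect rests on limited zinc evidence and should not be assumed in strains with ample export capacity.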